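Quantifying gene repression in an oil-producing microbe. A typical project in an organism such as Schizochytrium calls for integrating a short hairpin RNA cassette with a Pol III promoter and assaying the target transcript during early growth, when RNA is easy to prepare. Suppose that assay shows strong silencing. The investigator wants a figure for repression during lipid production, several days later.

A knockdown value arises from the balance between production of a transcript and its removal at one culture age. Either side can shift during a run. In Schizochytrium, silencing can weaken with age, so carrying an early figure forward can exaggerate repression during production. The evidence is narrow, and in similar microbes this is a possibility worth a few extra samples.

Measure through the latest time that matters. For a four-day process, RT-qPCR on three independent transformants at 24, 60 and 96 h is workable. Include age-matched cultures lacking the shRNA, and normalize to a transcript that is constant across growth phases. When late sampling is impossible, allow for a range of losses that includes zero.

Consequential fading may be countered by co-expressing fission yeast RNA-dependent RNA polymerase. Its benefit in one Schizochytrium strain may reflect missing signal amplification, although it could be compensating for some other decline. In a new host, test the construct with and without it. Quote the early figure if silencing proves steady, and the late figure if it does not.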